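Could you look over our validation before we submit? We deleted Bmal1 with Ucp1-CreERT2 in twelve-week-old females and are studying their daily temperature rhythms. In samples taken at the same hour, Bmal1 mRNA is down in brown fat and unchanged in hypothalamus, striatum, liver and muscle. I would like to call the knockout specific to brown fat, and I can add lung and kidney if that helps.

Panels like yours arise from dissecting likely tissues, so even longer ones overlook small structures. This driver can recombine in a few choroid plexus cells while your comparison tissues stay normal.

Before choosing more PCR samples, cross it to Rosa26-tdTomato, reproduce your induction conditions, and image organs broadly, including ventricles with intact plexus. Test labeled sites separately for Bmal1 deletion, since the plexus evidence is limited to qualitative reporter labeling. If you submit first, list the tissues tested and name choroid plexus as a reported site you did not examine.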